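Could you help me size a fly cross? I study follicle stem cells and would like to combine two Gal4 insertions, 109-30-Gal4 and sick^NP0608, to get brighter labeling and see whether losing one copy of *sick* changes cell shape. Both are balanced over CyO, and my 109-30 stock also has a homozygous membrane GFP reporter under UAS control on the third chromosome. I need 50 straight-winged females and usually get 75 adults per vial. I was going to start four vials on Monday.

Please change the cross before Monday. The 109-30-Gal4 insertion is in *sickie* (*sick*) itself, and it fails to complement the lethal allele sick^NP0608. Your females would have both copies impaired. Four vials would be right if a third of the adults had straight wings, but you should expect essentially all of them to be curly. More vials will not fix that.

Here is how I would proceed.

1. Record the driver as a *sick* mutant chromosome. For any driver whose location is unknown, use splinkerette PCR: cut genomic DNA with BstYI, ligate adaptors, perform two nested rounds of PCR, and sequence the flanking DNA.

2. Verify the assignment in your stocks. Your proposed cross is the complementation test. Also compare the two insertions' expression patterns in separate flies, where they should match.

3. Keep that test small. Under full viability, the probability of finding no straight wings in n adults is (2/3)^n, which is already below one in a thousand at 20 flies. If you find none, the approximate 95% upper limit on their frequency is 3/n, or 4% for 75 adults. The reported failure to complement gave neither counts nor a lethal stage, so a few survivors are possible. Any other allele needs its own test.

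4. Expand only a combination that survives. At relative viability v, the straight-winged fraction is f = v/(2 + v). You need 2N/(Af) vials on average, which for your 50 females and 75 adults per vial is 100/(75f). This grows without limit as f approaches zero.

5. Separate your two aims. For labeling, pair each insertion with the reporter on its own. For cell shape, drive *sick* RNAi with 109-30-Gal4, restricted by temperature-sensitive Gal80 or to marked clones.

6. Give your controls the same driver. Its impaired *sick* copy could matter in these cells, where knockdown shortens projections and raises differentiation markers.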